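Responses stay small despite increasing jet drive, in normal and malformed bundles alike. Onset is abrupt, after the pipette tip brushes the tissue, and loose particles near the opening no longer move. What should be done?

Replace the jet pipette, because its tip is almost certainly plugged with tissue. Turn the drive down first, since a plug that suddenly clears can destroy nearby bundles.

1. Fit a pipette of the same tip size, filled with filtered solution and free of bubbles. If you must save the old one, expel the plug with gentle pressure well away from the tissue and check for chips.
2. Confirm that loose particles move back and forth at normal drive. If they don't, check the holder for air or a loose seal, then the piezo connection.
3. Retest on a normal bundle away from the contact site, keeping the tip clear of the epithelium.

Recalibrate displacement for the new tip, and exclude responses recorded since the contact.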